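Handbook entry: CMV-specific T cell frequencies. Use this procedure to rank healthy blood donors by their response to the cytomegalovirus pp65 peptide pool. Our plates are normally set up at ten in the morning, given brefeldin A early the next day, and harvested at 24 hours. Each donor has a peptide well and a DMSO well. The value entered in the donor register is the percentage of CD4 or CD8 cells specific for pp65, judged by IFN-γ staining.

Most people would gate CD3, CD8 and IFN-γ, then subtract DMSO. After a day, this risks overcounting, because the responders' IFN-γ recruits MAIT, γδ and NK cells, sometimes as the main producers. The DMSO well lacks that trigger, and a CD69 gate admits the recruits too.

1. Harvest at about eight hours where possible, because the producers are then essentially conventional T cells. Otherwise, steps 2 to 4 are mandatory.
2. Keep live CD3+ singlets, so that NK cells are removed.
3. Reject TCRγδ+ cells, since they also carry CD3.
4. Reject Vα7.2+CD161-high cells, because these MAIT cells mostly land in the CD8 gate and vary enough between donors to reorder a ranking.
5. Now gate CD4 and CD8, and score IFN-γ against these cleaned parents so that numerator and denominator match.
6. Subtract the identically gated DMSO value to remove spontaneous background.
7. Compare MAIT percentages between wells, as marker loss can hide activated cells.

This effect is established for spike peptides and only plausible for pp65. Gauge it by testing a few donors at eight and 24 hours.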